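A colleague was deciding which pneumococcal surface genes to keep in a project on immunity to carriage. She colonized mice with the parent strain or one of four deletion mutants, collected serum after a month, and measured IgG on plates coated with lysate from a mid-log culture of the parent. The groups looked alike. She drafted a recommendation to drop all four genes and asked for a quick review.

Coating with mid-log lysate is customary, but it can conceal the differences this shortlist depends on. Pneumococci in the nose live in biofilms, and the antibodies they induce react more strongly with biofilm-grown cells. A mutant group could lack antibodies to proteins that are scarce on her plates and still look normal.

She should retest the stored sera before dropping anything. First, she should confirm by crystal violet staining that the parent forms good biofilms, adding a strong former if it does not. Next, she should grow it undisturbed in a polystyrene dish for 24 hours, collect the washed adherent layer, and lyse it exactly as she does mid-log cells. Both wild-type lysates are coated at 2 µg/mL, and every serum, including naive controls, is tested on both.

A gene stays on the shortlist if a difference appears on biofilm lysate that carriage density cannot explain. The supporting evidence is limited, and the groups may still match, but agreement on both coatings would be firmer ground for dropping it.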